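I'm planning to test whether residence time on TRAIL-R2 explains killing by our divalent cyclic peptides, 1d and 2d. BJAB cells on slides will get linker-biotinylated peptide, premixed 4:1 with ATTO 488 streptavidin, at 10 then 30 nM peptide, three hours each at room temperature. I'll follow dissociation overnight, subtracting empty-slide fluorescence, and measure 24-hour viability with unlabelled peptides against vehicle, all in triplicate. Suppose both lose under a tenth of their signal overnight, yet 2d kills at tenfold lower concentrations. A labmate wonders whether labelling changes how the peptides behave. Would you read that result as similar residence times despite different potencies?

Let's start with what we actually see: fluorescence from streptavidin that stays with the cells. Streptavidin has four biotin sites, so our 4:1 premix puts up to four divalent peptides, or eight binding heads, on each fluorescent particle. Our viability assay uses free peptide with two heads.

Could the dye alter binding, as your labmate might suspect? It sits on streptavidin, away from the peptide's binding surface, so a large direct effect is unlikely. The assembly matters much more. TRAIL-R2 can move and cluster in the membrane, so when one peptide lets go, its neighbours hold the complex in place while it rebinds. That can slow loss by orders of magnitude. Suppose free 1d leaves in minutes and free 2d in hours. We could easily get two flat traces, just as we would if their residence times were equal.

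What else could keep the signal there? Internalised or nonspecifically stuck complex would, and an empty slide corrects for neither. Room temperature slows uptake, but over a night it could still contribute. Even with purely surface binding, losing under a tenth in roughly 15 hours only tells us that each half-life exceeds about four days. Two lower bounds cannot establish similarity.

So no, we shouldn't read this as similar residence times despite different potencies. Most likely, streptavidin has made both complexes too stable to tell apart, leaving our hypothesis untested. We should put one small dye directly on each peptide's linker, check that the conjugates retain their killing potencies, and repeat the wash-out with excess unlabelled peptide to block rebinding. Receptor-negative BJAB cells would give us the right background, and a surface quench would reveal uptake. If we then resolve similar off-rates, ideally near the killing assay's temperature, we can argue that something else, such as receptor clustering geometry, explains 2d's potency.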